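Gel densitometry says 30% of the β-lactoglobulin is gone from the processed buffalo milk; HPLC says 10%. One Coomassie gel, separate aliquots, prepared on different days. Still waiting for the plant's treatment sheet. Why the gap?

Most likely it is measurement scatter, mainly from the gel. You are comparing 70% remaining with 90%, and loading, staining and background subtraction on a single Coomassie gel can produce that gap, especially with aliquots prepared on different days. I'd provisionally favour the HPLC, but wouldn't report either figure yet.

To settle it, make three preparations each of processed and untreated milk from the same batch, on one day, and split each between the methods. Fresh buffered 8 M urea with 20 mM DTT for an hour at room temperature suits both, whereas guanidine precipitates with SDS. Aim for about 1 µg of β-lactoglobulin per lane, and include the control at 25, 50, 75 and 100% to calibrate the staining. If the results converge, there is nothing more to explain.

If the gap survives, or the original preparations differed chemically, look first at reduction. Heat links β-lactoglobulin to itself and κ-casein through disulfides, so a non-reducing gel, or one with tired reductant, shows a loss that a reduced HPLC preparation largely hides. Run lanes with and without fresh DTT. If the band comes back, the protein was aggregated.

Next, something may be eluting under the HPLC peak and masking the loss, such as heat-modified or cross-linked casein. Look for a shoulder or raised baseline, and for material near the wells that survives reduction. Try a shallower gradient, or collect the peak and run it on a gel. If it contains other proteins, the gel figure may be the better one. Strong heating also lactosylates β-lactoglobulin and spreads its band upwards, so make sure the densitometry box includes all of it.

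You needn't wait for the plant to do this, but ask for the temperature, holding time and any enzyme addition. If they used transglutaminase, favour the calibrated gel, since whey peaks can hold steady or grow as monomer is lost, probably through overlap that a new gradient may not resolve. If what they want is the degree of denaturation, run HPLC on the pH 4.6 supernatants, prepared before adding urea or reductant, since a reduced whole-milk extract counts denatured protein as still present.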